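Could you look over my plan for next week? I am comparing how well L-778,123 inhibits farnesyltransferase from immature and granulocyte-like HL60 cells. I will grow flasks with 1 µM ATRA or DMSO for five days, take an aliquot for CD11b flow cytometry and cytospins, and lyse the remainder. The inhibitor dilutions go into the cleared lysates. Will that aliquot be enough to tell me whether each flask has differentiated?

Yes, it will. Those readouts become unreliable when living cells differentiate in L-778,123. The drug keeps nuclei round and surface CD11b low, the latter probably through impaired trafficking, even while granulocytic genes switch on. Your inhibitor only meets lysate, after the aliquot has been taken, so it cannot affect either measurement. Use the standard procedure.

1. Count each flask and check its viability at harvest.
2. Block Fc receptors and stain for CD11b with a viability dye. Set the positive gate using a control lacking the CD11b antibody.
3. Compare the positive fraction and median fluorescence of live single cells with those from the matched DMSO flask.
4. Stain the cytospins with Wright-Giemsa and score coded slides for indented, banded and segmented nuclei.

Accept flasks showing a clear CD11b increase with maturing nuclei. If an ATRA flask shows neither and the antibody is working, treat it as poorly differentiated, check your ATRA stock and repeat it. You need no additional RNA measurements or washout cultures before running the enzyme assay.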